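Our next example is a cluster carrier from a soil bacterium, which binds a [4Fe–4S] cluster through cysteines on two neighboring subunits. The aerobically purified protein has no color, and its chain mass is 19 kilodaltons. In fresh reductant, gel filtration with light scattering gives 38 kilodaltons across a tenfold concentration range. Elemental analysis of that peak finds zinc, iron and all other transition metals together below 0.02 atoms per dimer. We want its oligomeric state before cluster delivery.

When would a size like this mislead us? It would do so if a stray metal were sitting in the cluster site, holding cysteines from both chains. Zinc can do that without coloring the sample or yielding to reductant. Where that possibility remains open, you need strong chelation, a ligand mutant and cluster add-back before naming the apo state.

But count the atoms here. Bridging every pair takes at least one metal ion per dimer. The peak itself contains fewer than one for every fifty dimers, so metal cannot be what holds this population together. The material is already apoprotein, and an overnight stripping treatment would have essentially nothing to remove.

We therefore read the measurement in the ordinary way. The reductant excludes disulfide links, and light scattering gives a mass independent of shape. Divide 38 by 19 and you have two subunits, with no sign of dissociation over the range examined.

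Report an apo dimer, state the buffer and concentrations, and take this preparation straight into your cluster delivery experiments. Many proteins have a real subunit interface, and this one behaves accordingly.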